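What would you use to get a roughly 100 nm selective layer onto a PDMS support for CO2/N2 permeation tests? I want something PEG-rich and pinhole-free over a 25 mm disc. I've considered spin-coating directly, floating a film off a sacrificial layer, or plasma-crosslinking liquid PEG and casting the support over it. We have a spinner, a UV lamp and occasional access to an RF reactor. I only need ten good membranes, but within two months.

I'd spin-coat Pebax 1657, which is about 60% PEG and needs no crosslinking. Keep the PDMS to about a micron or less on a porous backing, because a thick slab would dominate the resistance and hide the layer's selectivity.

1. Spin a few percent PDMS in heptane onto porous polyacrylonitrile, prewetted with water to limit penetration. Cure it and check for a CO2/N2 selectivity near 10.
2. Dissolve 1 to 2 wt% Pebax in 70:30 ethanol/water by weight under reflux at about 80 °C, then filter.
3. Give the PDMS a few seconds of low-power plasma and coat immediately, since it soon loses wettability. Overtreatment creates a glassy barrier. Batch this around your reactor slots.
4. Start at 2,000 rpm for 60 seconds, calibrating thickness on silicon, and dry overnight at 40 °C.
5. Make twenty to get ten. Selectivity around 30 to 50 is good, while values near 10 suggest incomplete coverage or excessive PDMS resistance. A thin PDMS topcoat limits leakage through pinholes.

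If wetting or reactor access is still holding you up after three weeks, spin Pebax over a water-soluble sacrificial layer that tolerates your solvent, such as dextran, coat thin PDMS on top, and float both onto the backing. I'd skip plasma-crosslinked PEG, as controlling its thickness and defects would need too much reactor time.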